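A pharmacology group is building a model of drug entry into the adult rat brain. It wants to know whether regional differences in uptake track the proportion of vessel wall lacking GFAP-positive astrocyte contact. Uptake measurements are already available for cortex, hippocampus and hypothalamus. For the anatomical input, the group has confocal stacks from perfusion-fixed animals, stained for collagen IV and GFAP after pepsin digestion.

These images record a vessel only where its wall stains, and in such tissue the heaviest GFAP wrapping often coincides with little collagen IV signal.

Let f be the fraction of surface missed, m its coverage, and v the visible coverage. Adding both portions gives true coverage:

C = (1 − f)v + fm.

The apparent uncovered fraction, 1 − v, is thus too large by f(m − v). Hypothetically, f = 0.25, m = 0.9 and v = 0.5 make a wall that is 40% uncovered appear 50% uncovered. Regional variation in this error could create or hide a relationship with uptake.

Collagen cannot supply f, and existing evidence is only qualitative. Therefore, label vessels independently, verifying continuity and preserved GFAP. In mice, tomato lectin can fail the first requirement and fluorescent gelatin the second.

Reconstruct that channel alone and fix a contact distance from clearly apposed processes. For each animal and region, measure C as contacted area divided by total area. Enter 1 − C into the model, and compare C with v to estimate the bias.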